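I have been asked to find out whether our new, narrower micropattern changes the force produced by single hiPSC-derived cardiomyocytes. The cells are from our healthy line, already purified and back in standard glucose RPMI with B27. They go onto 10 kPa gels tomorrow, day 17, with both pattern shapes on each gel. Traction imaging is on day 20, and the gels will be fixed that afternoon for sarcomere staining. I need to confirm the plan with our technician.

Does the medium need changing? It would matter if I were following these cells for weeks. Single cardiomyocytes returned to glucose tend to weaken and die earlier between days 20 and 40, especially on stiff gels, and keeping them in lactate purification medium is then the better default. Even that varies from lab to lab, so anyone relying on it should check both media over their whole time course.

These cells will be fixed on day 20, before that decline would matter. Glucose is adequate for one measurement at that age, and both shapes share the same medium. I will approve the plan as it stands.

We will replate with 5 µM Y-27632 and 5% KnockOut Serum Replacement, take both out after 24 hours, and feed as usual. I do not need extra cells to cover weeks of attrition. On imaging day I will pace at 1 Hz, make sure the cells follow, and compare the two shapes by geometric mean force, since the values should be roughly lognormal.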